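Infection biologists tend to assume that cells saved by Z-VAD-fmk were dying through caspases, the host enzymes it is sold to inhibit. However, it also inhibits a Staphylococcus aureus protease that promotes similar-looking death, so caspases may get undue credit. Any reagent with two routes to one readout invites this mistake.

Consider a typical request to our imaging facility.

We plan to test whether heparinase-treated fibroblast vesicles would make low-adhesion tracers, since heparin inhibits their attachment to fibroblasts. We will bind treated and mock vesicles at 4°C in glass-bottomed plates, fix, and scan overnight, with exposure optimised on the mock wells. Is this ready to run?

Here heparin is the reagent being trusted, and its second route might be aggregation or binding to other partners, neither yet proven. The exposure assumes that digestion will mimic it. If treated vesicles stick better, the scan may return saturated images that cannot be quantified.

Heparan sulfate can keep vesicles off cells even when heparin blocks binding. Removing it from either fibroblast surface, vesicle or cell, can increase attachment roughly 2- to 2.5-fold. Experience differs among labs, so bring us a pilot first. Digest vesicles overnight at room temperature with heparinases I and III at 0.6 and 0.3 milliunits/mL. Repurify both samples, confirm removal by ELISA, and match particle counts. Set exposure on the digested sample, allowing for five times the mock signal.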